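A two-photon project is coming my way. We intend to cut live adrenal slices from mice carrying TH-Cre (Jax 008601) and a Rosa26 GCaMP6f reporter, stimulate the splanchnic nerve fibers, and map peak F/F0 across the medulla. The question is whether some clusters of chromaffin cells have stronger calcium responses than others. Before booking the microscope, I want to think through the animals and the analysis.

Most people would color each cell by F/F0 and trust the division to remove differences in brightness. I can't assume that it will. This driver's labeling is already patchy in adrenal sections, and in DMPP-stimulated cultures its barely fluorescent cells give ratios seven- to eightfold below those of bright cells, with similar kinetics. That link isn't established for live slices or nerve stimulation, but it could create apparently quiet clusters on my map.

My best starting point is Sox10-Cre (Jax 25807), which labels essentially all chromaffin cells. It also marks the glia in slices, so I'll confirm identity and coverage by staining for GFP and tyrosine hydroxylase.

I'll also plot response against resting brightness at matched depth and settings. If the quiet cells are the dim ones, I'll saturate the slice with ionomycin and high calcium and subtract the signal of reporter-negative cells. A far lower ceiling, with stimulation reaching a similar share of it, would suggest scarce indicator.

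I'll build the map in Sox10-Cre slices and check any dim cluster before calling it weakly responsive.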